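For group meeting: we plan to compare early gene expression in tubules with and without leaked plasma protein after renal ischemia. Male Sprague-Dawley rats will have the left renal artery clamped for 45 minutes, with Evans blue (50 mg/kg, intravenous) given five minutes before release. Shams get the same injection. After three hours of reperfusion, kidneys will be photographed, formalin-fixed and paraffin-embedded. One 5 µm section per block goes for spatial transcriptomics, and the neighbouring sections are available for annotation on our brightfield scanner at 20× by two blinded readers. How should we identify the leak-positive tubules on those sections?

The simplest approach would be to have our readers mark blue tubules, so we need to consider what a colourless tubule would mean. Poor dye delivery is one explanation, but the dose is generous and albumin-bound Evans blue will be circulating when the clamp comes off. The kidneys should look blue in the photographs, although that colour comes through a considerable depth of tissue and includes dye inside vessels.

A 5 µm section offers a tiny fraction of that light path. Moreover, the dye is bound noncovalently, and it can leach during fixation, graded alcohols and subsequent staining. A tubule that leaked heavily could therefore look just like one that never leaked, and two blinded readers could agree perfectly on the wrong label. Evans blue fluorescence in frozen sections would be more sensitive, but it suits neither our paraffin blocks nor our scanner.

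The albumin itself is cross-linked in place by formalin and can be detected with a chromogen. Its presence needs some interpretation, because healthy proximal tubules take up filtered albumin into apical granules and capillaries are full of it. Those patterns should also appear in shams and are distinguishable at 20× from luminal casts or diffuse epithelial staining. Diffuse staining may reflect entry into damaged cells, so it shows where plasma protein ended up without proving its route, which is enough for our comparison. Transferring labels between sections is a smaller worry, since tubules are several tens of micrometres across and most profiles will continue into the next cut.

We will identify leak-positive tubules by immunohistochemistry for rat albumin, developed with DAB on the immediately adjacent section, scoring luminal or diffuse cellular staining beyond the sham pattern. Before committing any transcriptomics slides, we will try the stain on one ischemic and one sham block, including a section without primary antibody. Some blue might survive processing, but we think albumin staining is far more likely to give trustworthy labels.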